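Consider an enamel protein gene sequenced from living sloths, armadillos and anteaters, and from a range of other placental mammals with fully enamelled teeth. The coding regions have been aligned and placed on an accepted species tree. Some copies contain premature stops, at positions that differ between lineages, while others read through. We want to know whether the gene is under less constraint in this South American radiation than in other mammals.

The stops occur at different positions, which suggests independent losses and therefore several selective histories within one clade.

Each branch accumulates substitutions under its own history. Purifying selection holds ω, or dN/dS, below 1, and losing constraint moves it towards 1. RELAX expresses this as ω(test) = ω(reference)^K. For a site class with reference ω = 0.25, K = 0.5 gives 0.5, which is relaxation, whereas K = 2 gives about 0.06, which is intensification.

Now suppose that both regimes occur among the test branches. The model has only one K, so the likelihood favours the lineage supplying more information. The p-value compares that fit with K = 1 and never asks whether lineages agree. Significant intensification can therefore coexist with real relaxation. How often this happens is not established, so it must be checked by giving each lineage its own K.

1. Map confirmed stops, frameshifts and splice defects. Keep pseudogenes that align, and mask the damaged codons.
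2. Choose partitions beforehand. Here the deepest split separates armadillos from sloths plus anteaters. You would need this even without the stops.
3. Obtain a provisional K for the whole radiation.
4. Estimate K for each partition, internal branches included, against one explicitly specified set of enamelled mammals. Leave the other partition unlabelled, since it would otherwise distort the baseline. Correct for the number of tests.
5. Accept the combined estimate if directions match. Otherwise, report both partitions and confirm the suspected driver by dropping it.
6. Compare the fits with the mutations and branch-model dN/dS. If K exceeds 1 among pseudogenes, suspect mixed regimes or alignment errors. Refit with intact copies alone, and partition related genes identically to assess specificity.

Because information comes from substitutions, a few short branches give little power, and nonsignificance settles nothing. Because K measures selection, a low value cannot prove lost function. For unalignable copies, the disabling mutations must carry the argument.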